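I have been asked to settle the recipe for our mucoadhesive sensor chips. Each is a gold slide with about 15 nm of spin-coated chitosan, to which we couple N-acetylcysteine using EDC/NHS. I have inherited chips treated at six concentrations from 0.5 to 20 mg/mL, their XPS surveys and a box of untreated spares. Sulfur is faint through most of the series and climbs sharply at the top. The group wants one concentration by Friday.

That climb is tempting, but my chitosan is only adsorbed. Excess thiol can apparently displace it and bind the gold, so the most sulfur could mean the least coating. The mechanism is inferred, so I need to check these chips.

Integrity comes first. I will make buffer-only and EDC/NHS-only controls from the spares and confirm that the complete mixtures sit near pH 6.5, since acid dissolves chitosan. Then I will measure dry thickness by ellipsometry and requantify the surveys with Au 4f included. Anything thinner than the buffer control is out, and rising gold would confirm detachment.

Next I need high-resolution S 2p fits: gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV. Thiolate also disqualifies a chip, but its absence clears nothing, because thinning starts earlier.

For the survivors, I will multiply total sulfur by the 164 eV fraction and take the lowest concentration on the plateau. Friday's answer stays provisional until film and thiol survive a week in PBS at 37 °C.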